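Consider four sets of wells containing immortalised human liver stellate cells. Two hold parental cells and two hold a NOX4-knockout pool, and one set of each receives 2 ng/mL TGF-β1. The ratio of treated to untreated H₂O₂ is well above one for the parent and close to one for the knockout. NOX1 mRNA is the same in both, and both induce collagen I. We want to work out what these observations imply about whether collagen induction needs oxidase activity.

Each ratio has its own denominator, and the two denominators have never been compared.

Write untreated output as B and the stimulated increment as S. The ratio is (B + S)/B. Deleting NOX4 can make S zero, giving one for any B. We must therefore recover B directly: calculate H₂O₂ / (mg protein × hours) for all four sets and compare genotypes.

Now, B includes NOX1 output, roughly enzyme abundance multiplied by activity per enzyme. Activity depends on partners, so constant expression cannot guarantee constant output. The knockout can thus have a larger B, maintained by NOX1, alongside increased p22phox, the subunit both enzymes use. Hence we measure p22phox, NOXO1, NOXA1 and RAC1 as well as the isoforms.

Finally, if NOX1 supports collagen induction, NOX1 siRNA in the knockout must reduce both peroxide and induction. Single and combined knockdowns in unedited cells and a second line then test for true redundancy.

The algebra is general, but the biology varies between laboratories and p22phox's causal role is unproven. Run these tests before assuming either.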